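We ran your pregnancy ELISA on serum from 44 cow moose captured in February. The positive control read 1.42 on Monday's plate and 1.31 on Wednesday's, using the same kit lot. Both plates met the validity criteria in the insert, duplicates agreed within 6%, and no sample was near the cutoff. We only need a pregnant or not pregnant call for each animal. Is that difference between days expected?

Yes, that is normal. The two readings differ by about 8%, and small changes in room temperature, incubation time or washing readily shift optical density that much between days. Each plate carries its own controls to allow for this.

Both plates were valid, your duplicates agreed well, and no sample was near the cutoff, so there is no need to rerun anything or adjust between plates. Call each cow using the controls and cutoff for her own plate, as the insert describes, and report all 44 results.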